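Seen through its cleared skull, a mouse's cortex can brighten as it starts running, even when its fluorescent protein cannot sense calcium. Blood absorbs light, and constricting vessels possibly let more through. With a calcium indicator, this flash would be taken for neural activity.

A culture in dark wood hydrolysate can mislead in the opposite direction. The bacteria lighten the liquid, probably by breaking down coloured compounds, and this offsets their rising turbidity. Growth is underestimated, even against uninoculated medium.

In each, the specimen's optics change alongside the process under study.

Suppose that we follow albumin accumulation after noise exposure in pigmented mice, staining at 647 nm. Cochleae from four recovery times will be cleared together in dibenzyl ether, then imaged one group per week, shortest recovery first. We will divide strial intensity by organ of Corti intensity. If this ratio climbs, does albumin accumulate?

Here a second clock runs beside the biological one. Solvent storage advances with recovery time, as blood changes accompany running and fading accompanies growth. Its effect is local and upward, inflating only the numerator, so the ratio could climb with no accumulation at all.

The stria becomes nonspecifically fluorescent after one to two weeks in dibenzyl ether, at 647 nm and more reliably at 790 nm. Nobody knows why, but this can surpass the staining, so dye lifetime is no guide to storage.

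To answer the question, prepare only the next session's cochleae, mixing recovery times. Start dehydration about three days ahead, incubate without shaking, and image within a week. Alternatively, clear in ethyl cinnamate, which permits several weeks' wait, after checking that albumin shows through the remaining pigment.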